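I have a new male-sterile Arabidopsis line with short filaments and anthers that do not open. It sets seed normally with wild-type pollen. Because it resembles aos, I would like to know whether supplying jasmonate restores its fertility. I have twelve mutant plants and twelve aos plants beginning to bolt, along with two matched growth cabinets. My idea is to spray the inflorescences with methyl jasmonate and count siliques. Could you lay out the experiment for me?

Spraying and counting siliques suits your question. This assay becomes misleading when the test compound is a polar, nonvolatile amino acid conjugate, which may never reach the anthers in closed buds. Even the active hormone jasmonoyl-isoleucine essentially fails as a floral spray. You are applying methyl jasmonate (MeJA), which reliably rescues jasmonate-deficient Arabidopsis, so you can go straight ahead.

1. Divide each genotype into two groups of six. Remove any existing siliques and mark each stem just above the youngest open flower, so that you can identify flowers treated as buds.
2. Prepare 440 µM MeJA in 0.1% Tween-20, and use 0.1% Tween-20 alone as the vehicle. If your stock contains solvent, add the same amount to the vehicle.
3. Put both MeJA groups in one cabinet and both vehicle groups in the other, because MeJA vapor can reach neighboring plants. Keep fertile plants away from both.
4. Spray the bud clusters daily for two weeks.
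5. Inspect newly opened flowers for elongated filaments and released pollen. Let the siliques fill before making the final count.
6. Report how many plants responded and how many seed-bearing siliques each produced. Discount an isolated silique that does not recur.

Read the aos groups first. They should set seed with MeJA and remain sterile with vehicle. If MeJA does not rescue them, check the stock, spray coverage and plant health before interpreting the new line. If vehicle plants repeatedly set seed, look for vapor carryover, stray pollen or a genotyping error.

With those controls behaving properly, rescue of your line points to a shortage of jasmonate, and biosynthetic genes are the first candidates to examine. Continued sterility points toward a defect in activating or responding to jasmonate, or to a cause outside this pathway.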